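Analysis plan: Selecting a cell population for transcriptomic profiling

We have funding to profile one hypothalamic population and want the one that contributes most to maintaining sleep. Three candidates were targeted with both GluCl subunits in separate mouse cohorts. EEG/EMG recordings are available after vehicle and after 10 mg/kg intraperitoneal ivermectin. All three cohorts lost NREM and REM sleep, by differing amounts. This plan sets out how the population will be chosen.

We will first establish an ivermectin dose that leaves sleep intact in mice without a functional channel. At 10 mg/kg, the drug itself can promote waking at the expense of NREM and REM, so the existing recordings cannot qualify any candidate.

Surgically matched β-only controls will undergo 24 hours of baseline recording and at least 48 hours after each dose, beginning at 5 mg/kg. Acceptance requires no shift in any state, with confidence intervals excluding effects of the size we seek. Because 2.5 mg/kg may be ineffective and dosing evidence is sparse, we will confirm silencing electrophysiologically in each population on day two.

All groups will then receive vehicle followed by ivermectin at the same circadian time, with four days of recording analyzed by day and by light or dark phase. Each candidate's score will be (ivermectin − vehicle) in two-subunit mice minus (ivermectin − vehicle) in its controls.

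We will profile the population with the greatest adjusted sleep loss supported by a group × treatment interaction. If none qualifies, profiling will wait.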